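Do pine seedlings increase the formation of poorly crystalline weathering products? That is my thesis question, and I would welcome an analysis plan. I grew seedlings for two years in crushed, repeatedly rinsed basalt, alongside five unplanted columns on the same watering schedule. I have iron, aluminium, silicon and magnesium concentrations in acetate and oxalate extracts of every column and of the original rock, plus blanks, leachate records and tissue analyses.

Use the unplanted columns as your reference. The original basalt looks like a natural blank, but it may yield more than anything you harvested. Crushing probably creates easily dissolved material that survives rinsing and disappears during prolonged watering. Subtracting it mixes that loss with any new precipitation, so even a negative answer would not mean nothing formed.

Convert each result to moles by multiplying blank-corrected molarity by extract volume in litres, then by the ratio of column dry mass to subsample dry mass. Present original and final pools together, named for their reagent. Then calculate planted minus unplanted means with confidence intervals. This tells you how pines changed extractability relative to watering alone.

Keep leachate export, less inputs, plus seedling uptake as a separate minimum for release.

Before claiming poorly crystalline products, examine the grains and check whether extract element ratios differ from those of the basalt's glass and minerals. Failing that, formation is unresolved, and your final pools only set upper bounds on the secondary material recovered.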